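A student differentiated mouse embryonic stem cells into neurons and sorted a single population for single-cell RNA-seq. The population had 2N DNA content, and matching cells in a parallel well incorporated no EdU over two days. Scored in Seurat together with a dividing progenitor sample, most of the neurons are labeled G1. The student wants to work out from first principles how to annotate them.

Accept the G1 calls and annotate the neurons as G0/G1. Each Seurat score equals mean phase-marker expression minus mean control-gene expression. Cells that have stopped dividing make few replication or mitosis transcripts, so both differences tend to be negative, which gives G1.

Replicating cells can also get two negative scores, as happens to most purified S-phase mouse stem cells scored alone. That error requires cells that are copying DNA. These neurons are 2N and EdU-negative, so the label agrees with independent evidence, and there is no S-phase progression to measure.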